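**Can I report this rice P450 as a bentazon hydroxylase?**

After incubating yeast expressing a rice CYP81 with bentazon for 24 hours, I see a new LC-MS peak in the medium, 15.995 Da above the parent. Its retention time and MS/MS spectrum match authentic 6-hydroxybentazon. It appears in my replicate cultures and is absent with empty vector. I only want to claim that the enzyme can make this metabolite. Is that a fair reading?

The useful detail is position 6, which puts the hydroxyl directly on the aromatic ring and makes your product a phenol. Long yeast incubations can mislead when an aryl methyl becomes a primary alcohol, as with pinoxaden, because further oxidation may leave only the carboxylic acid. A phenol cannot take that path, so your ordinary search for one added oxygen was appropriate. With a matching standard and a clean vector control, you can report bentazon 6-hydroxylation. You would need microsomes with quantified P450 if you later wanted a specific activity.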